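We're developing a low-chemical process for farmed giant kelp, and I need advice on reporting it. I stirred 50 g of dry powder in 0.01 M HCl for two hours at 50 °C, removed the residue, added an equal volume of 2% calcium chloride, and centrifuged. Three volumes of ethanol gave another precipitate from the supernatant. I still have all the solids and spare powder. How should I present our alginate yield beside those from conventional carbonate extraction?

Analyse the sugars in both precipitates, and base your yield on their mannuronic and guluronic acids. Your acid is likely to have released fucoidan and left most alginate behind. Calcium is unselective enough to give a pellet anyway, sometimes with more fucose than mannuronic acid. Its weight could credit your process with several times the alginate it delivers, possibly ten times or more. Your ethanol precipitate, meanwhile, may contain alginate that never came down with calcium.

1. Wash and dry the two precipitates, dry the residue, and weigh all three. Note whether your 50 g had any pretreatment.
2. Take samples of these, the spare powder and a well-characterised alginate. Give each one hour at 30 °C in 72% sulfuric acid and, after dilution to 4%, one hour at 121 °C.
3. Run the hydrolysates on an anion-exchange system for both uronic acids, fucose and glucose. Fucose tracks fucoidan and glucose tracks laminarin, although cellulose contributes in the powder and residue. Ash separate portions.
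4. Use the reference alginate's recoveries to correct the two uronic acid mass fractions. Their sum × 0.907 is your alginate fraction, expressed as polymer.
5. For each precipitate, report percentage yield as 100 × its dry mass in grams × its alginate fraction ÷ 50, and choose a name that matches its composition.
6. Balance each sugar. The grams released equal 50 × its fraction in the powder − residue mass × its fraction in the residue. If your precipitates together contain more, look for a measurement error.

I can't offer a shortcut factor. Little evidence supports the size of the overestimate, and salts, unmeasured guluronate and hydrolysis losses can all widen the apparent gap. Your own analysis will settle it.

If you must report sooner, write "CaCl₂-precipitated solids, alginate content undetermined". Do not convert that weight to alginic acid equivalents, and leave out the comparison with purified carbonate-extracted alginate.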